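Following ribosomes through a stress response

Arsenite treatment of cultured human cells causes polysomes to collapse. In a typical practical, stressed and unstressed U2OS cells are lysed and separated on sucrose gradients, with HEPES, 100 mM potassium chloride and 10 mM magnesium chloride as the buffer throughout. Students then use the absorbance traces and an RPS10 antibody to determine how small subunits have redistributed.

The customary approach treats RPS10 as a stand-in for the small subunit, an assumption that can fail when polysomes are dismantled with EDTA. Chelating magnesium can leave the protein at the top of the gradient, separated from 18S rRNA.

Here, however, polysomes disappear because initiation slows in the living cell, and the extracted ribosomes remain in magnesium. RPS10 is therefore a suitable marker. Load equal proportions of each fraction, express each band as a share of the total, and interpret a shift from polysomes toward 80S and 40S as redistribution of small subunits.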